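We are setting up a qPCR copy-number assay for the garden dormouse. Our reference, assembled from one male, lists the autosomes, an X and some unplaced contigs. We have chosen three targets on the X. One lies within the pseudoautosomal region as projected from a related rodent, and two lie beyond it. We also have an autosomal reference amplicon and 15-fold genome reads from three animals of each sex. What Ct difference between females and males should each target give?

The usual approach predicts copy number from coordinates, which assumes that everything labelled X came from an X. But the sequenced male also supplied Y reads. With no Y listed, megabases of that sequence may sit on unplaced contigs, inside the X or inside an autosome.

A better prediction follows from how reads arise. Their depth is proportional to copy number times sequencing effort. Dividing each animal's depth by its autosomal depth removes effort, leaving 1 for two copies, 0.5 for one and 0 for none. Call the female and male means F and M, and define S = 1 − F/M. Since ideal PCR doubles its product each cycle, three outcomes follow.

|Origin|F|M|S|Normalised female Ct|
|---|---|---|---|---|
|X-specific|1|0.5|−1|One cycle before males|
|Pseudoautosomal or autosomal|1|1|0|Equal to males|
|Y-specific|0|0.5|1|No specific product|

A misplaced block barely moves a chromosome average, so plot S in windows along every chromosome, widening them until autosomal values settle. Average each unplaced contig, skipping those with few sites. Keep sites with zero coverage, because F = 0 is the signal.

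Start by calling S below −0.5 X-specific and −0.5 to 0.5 two-copy in both sexes. Mismapped reads lift F above zero, so treat S above about 0.7, meaning female depth under 30% of male depth, as candidate Y. Adjust these limits to your histogram's peaks and leave intermediate values unassigned. True Y can fail the cutoff, so locate Sry by homology and see how it scores.

Because every male carries a Y, a candidate should be covered in all males and depleted in all females. Confirm it by male-specific PCR, since primers may also recognise a similar X copy. Remove confirmed blocks from X comparisons, and predict each target's Ct from its measured row.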